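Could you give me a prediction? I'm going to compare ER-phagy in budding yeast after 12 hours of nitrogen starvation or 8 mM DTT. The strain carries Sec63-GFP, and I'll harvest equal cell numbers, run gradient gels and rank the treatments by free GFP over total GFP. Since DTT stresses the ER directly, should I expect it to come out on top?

Your assay asks the cells to do two jobs, moving the reporter and then converting it, and your treatments reach both. Any change in conversion will pass for a change in movement. Mating pheromone sets a comparable trap: it somehow raises reporter protein per cell generally, so even unregulated promoters look induced.

Your conversion step is vacuolar proteolysis, and 8 mM DTT is known to block it in budding yeast. So expect little free GFP, even with plentiful delivery. The blot could put starvation first when it belongs second, and there's no established correction factor.

I'd rank them under the microscope, where uncleaved GFP still shows. Add Cpy1-mCherry to outline the vacuolar lumen, measure the background-corrected share of cellular GFP inside it at matched times, and subtract the untreated share. Treat this as an estimate, since it's unvalidated and pH affects it. Don't borrow the fission yeast method of counting autophagosomes. In your cells, DTT drives ER whorls into the vacuole without them, so score what arrives there.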